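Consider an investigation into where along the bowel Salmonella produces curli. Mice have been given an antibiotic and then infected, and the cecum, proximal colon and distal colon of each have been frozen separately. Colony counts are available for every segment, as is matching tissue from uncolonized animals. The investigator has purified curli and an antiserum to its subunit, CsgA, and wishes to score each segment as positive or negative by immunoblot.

The natural first attempt is to borrow the procedure for cultures, treating once with formic acid and looking for monomer. In tissue, however, essentially all detectable curli may remain too aggregated to leave the well. Discarding the stacking gel then discards the evidence. Two changes matter most: perform three complete rounds of acid treatment and drying, and blot the wells.

Grind each segment under liquid nitrogen. Boil 50 mg of powder for 10 minutes in 500 µL of SDS sample buffer, centrifuge at 25,000 × g for 5 minutes, and wash the pellet twice with 500 µL of water.

Working in a fume hood, disperse the pellet in 500 µL of 90% formic acid. Freeze the entire suspension at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment. Carry out this sequence twice more with fresh acid, allowing a little over three days in total.

Take up the residue in 50 µL of 1× SDS sample buffer and centrifuge at 25,000 × g for 2 minutes. Immediately load 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel beside acid-treated purified curli. Transfer the gel intact and probe for CsgA.

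Monomer runs at about 15–17 kDa and dimer at roughly double that. A segment with signal only in the well needs further rounds before it is scored. Identically processed uncolonized tissue, and ideally tissue carrying a curli-deficient mutant, checks specificity at all three positions. Examine several animals and read negatives against their colony counts, since sparse colonization may escape detection.

Support for this procedure is limited and qualitative, and three rounds may not be optimal. Because purified fibers may dissociate more easily, a good standard cannot establish that the tissue was adequately treated. To check, give equal aliquots zero, one and three rounds and look for signal moving from well to bands.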